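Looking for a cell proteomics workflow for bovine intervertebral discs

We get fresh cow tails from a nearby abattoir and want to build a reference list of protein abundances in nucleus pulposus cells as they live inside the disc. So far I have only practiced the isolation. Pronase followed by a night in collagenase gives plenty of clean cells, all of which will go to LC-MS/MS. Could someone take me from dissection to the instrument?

Best answer: The decisive step is a mild fixation of the tissue straight after dissection. In cartilage, cells digested alive shift several percent of their measured proteins, mostly upward, including stress and ribosome biogenesis proteins. Disc cells may well do likewise, and your reference would record that response. Hurrying and adding translation inhibitors is no cure, because signals still fire and unstable proteins decay without replacement.

Here is the cartilage procedure, which still liberates cells and gives around 7,000 quantified proteins.

Immerse roughly 1.5 g of small pieces in 0.1% paraformaldehyde at 4°C for 2 hours, and wash with PBS. Keep to that concentration, as 4% may crosslink too heavily for digestion and protein recovery.

Treat with 0.1% pronase for 1 hour at 37°C, then shake overnight at 37°C in 0.1% type I collagenase. Dissolve each in high-glucose DMEM supplemented with 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin.

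Next morning, pour through a 100 µm strainer and centrifuge for 5 minutes near 300 × g. Wash well in PBS so that serum and enzymes do not crowd your spectra. Snap-freeze for storage at −80°C.

Extract with 5% SDS in 50 mM triethylammonium bicarbonate, plus nuclease and protease inhibitors. After reduction, alkylation and acidification, digest on S-Traps at 47°C for 2 hours, using one part trypsin to ten parts protein by weight. Acquire in data-independent mode.

Disc is a different tissue, so run a pilot before committing. Divide material from several animals, fixing one share before the enzymes and one afterward. Test paired log2 intensities, with cutoffs of 1.5-fold and Benjamini-Hochberg adjusted P below 0.05. In cartilage, early fixation preserves BNIP3 and CDKN1C while keeping HMOX1, NOS2 and MMP3 low. If you see no separation, examine transport delays and piece size first, although disc markers could differ. Even a successful preparation only approximates the native cell, particularly for surface proteins exposed to proteases.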